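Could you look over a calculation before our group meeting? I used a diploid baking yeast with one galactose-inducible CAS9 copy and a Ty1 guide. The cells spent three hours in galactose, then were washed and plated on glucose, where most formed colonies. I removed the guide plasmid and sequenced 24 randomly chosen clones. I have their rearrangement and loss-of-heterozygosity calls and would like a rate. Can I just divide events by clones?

Yes, go ahead. That calculation fails as a rate after days of induction, when the rare survivors have mostly lost CAS9, probably through the cutting itself. Such clones carry a few alterations but stopped cutting at an unknown time.

Your cells moved to glucose after three hours, so you set the exposure, and survival did not depend on losing CAS9. Total each class of event, counting a paired terminal deletion and duplication once, and divide by 24. Report events per cell division, assuming they arose in one division. Call this approximate, since Cas9 may linger after washing.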